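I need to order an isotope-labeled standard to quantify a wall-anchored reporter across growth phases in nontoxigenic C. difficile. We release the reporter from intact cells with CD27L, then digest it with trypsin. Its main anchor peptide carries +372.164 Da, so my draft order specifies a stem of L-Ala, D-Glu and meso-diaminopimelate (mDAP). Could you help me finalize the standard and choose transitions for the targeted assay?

Fragment the native anchor before ordering anything. Despite CD27L's amidase annotation, intact-cell digests can lack L-Ala, so your stem most likely starts at D-Glu and ends in D-Ala. Your drafted standard would then have the right mass but different fragments.

Look for Glu loss (129.043 Da), Ala-retaining y ions shifted by 243.122 Da, and C-terminal Ala loss (89.048 Da). Your draft predicts losses of 71.037 and 200.080 Da instead. Evidence across proteins is limited, so require several concordant ions unexplained by the reporter's residues. Order that isomer and monitor those ions.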